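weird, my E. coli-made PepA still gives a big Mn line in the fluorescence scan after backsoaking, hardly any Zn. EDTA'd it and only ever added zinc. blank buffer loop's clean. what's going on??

Most likely your PepA picked up Mn in E. coli and the EDTA never got it out. Buried two-metal sites can exchange very slowly, so added zinc may not displace it from either site. Surviving a backsoak, with a clean blank, points to protein-bound Mn.

First check the excitation energy, though. Below the Zn edge at 9.66 keV, you'll see Mn but essentially no Zn even if it's there. Repeat at about 12 keV if needed. The other possibility is that the zinc never loaded because leftover EDTA, citrate or DTT tied it up, or that it washed out in the backsoak. ICP-MS on the protein before EDTA, after EDTA and after zinc will show which step failed.

Your current crystals are still useful. Before final refinement, collect from one crystal at about 9.70 and 9.60 keV, keeping Friedel mates separate, and compare anomalous maps. Zinc peaks largely vanish at the lower energy while Mn peaks persist, so you can see whether the two sites hold different metals. Routine checks won't tell you, since both give anomalous peaks near 1 Å, and zinc modeled into a Mn site just refines to lower occupancy or a higher B-factor. Where the peaks persist, refine Mn, with Mn-O distances of about 2.15 to 2.2 Å.

For the zinc form, dialyze for a day or two against 5 mM EDTA plus 1 mM 1,10-phenanthroline, with several changes. Remove the chelators thoroughly in Chelex-treated buffer, then slowly add two to three Zn per subunit and check metal content and activity, which may drop because PepA often prefers Mn. If stripping precipitates it, express in minimal medium with added zinc and no Mn supplement.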